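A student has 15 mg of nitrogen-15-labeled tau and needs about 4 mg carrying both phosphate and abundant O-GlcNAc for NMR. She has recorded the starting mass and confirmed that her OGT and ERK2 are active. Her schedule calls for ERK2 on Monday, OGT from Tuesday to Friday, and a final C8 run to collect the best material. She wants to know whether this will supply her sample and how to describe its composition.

Rushing ahead would give her a supposedly enriched pool with no more sugar than the crude reaction.

Question 1. Why would the final column disappoint her?

Once tau carries even a few phosphates, C8 gives no detectable O-GlcNAc enrichment. The assorted phosphoforms probably blur the slight retention change caused by sugar. Heavy phosphorylation does help OGT, but by less than twofold, whereas ERK2 adds about as much phosphate with sugar as without. She should therefore glycosylate, enrich and recycle before she phosphorylates.

Question 2. What should she do at the bench?

She incubates about 0.8 mM tau, 10 µM OGT and 10 mM UDP-GlcNAc for three days at 31°C and pH 7.6. She heats the mixture to 75°C for 15 minutes, spins it and runs the supernatant on C8, taking narrow cuts along a 25-minute gradient of roughly 20–40% acetonitrile in 0.1% TFA.

For each cut, she subtracts her labeled starting mass from the MALDI-TOF mass and divides by 203 Da. After confirming that this sugar count changes across the peak, she saves the best cuts, with her 4 mg target setting the threshold. She lyophilizes the remainder, desalts it into ammonium bicarbonate, lyophilizes again and repeats the reaction and separation. She should budget on keeping about a third overall.

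She then desalts the combined pools and incubates them at 100 µM with activated ERK2 and Mg-ATP at 37°C for five hours. Finally, she heats, spins, desalts and lyophilizes, keeping all the tau.

Question 3. What can she claim about the product?

The new mass gain divided by 80 Da estimates its phosphates, which she compares with a sugar-free control. HSQC intensities give each site's occupancy as modified/(modified + unmodified), after split peaks are added together. Even the main sugar site will probably be only somewhat over half filled, and nearby phosphorylation may be lowered. Full occupancy would require protein ligation. Her gain over the original schedule is uncertain unless she measures both routes.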